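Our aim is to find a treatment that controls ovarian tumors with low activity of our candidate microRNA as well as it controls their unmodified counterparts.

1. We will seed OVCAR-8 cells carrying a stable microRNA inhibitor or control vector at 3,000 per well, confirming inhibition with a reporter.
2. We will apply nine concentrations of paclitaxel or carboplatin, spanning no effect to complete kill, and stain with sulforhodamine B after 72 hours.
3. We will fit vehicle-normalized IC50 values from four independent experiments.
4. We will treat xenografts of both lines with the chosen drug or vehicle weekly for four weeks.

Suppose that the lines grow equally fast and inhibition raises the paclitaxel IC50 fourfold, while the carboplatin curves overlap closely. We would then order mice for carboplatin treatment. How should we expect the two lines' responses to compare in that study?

The mouse order rests on the overlapping carboplatin curves, so I need to know what they measure. Equal growth rates remove the worry that division speed distorts the IC50 comparison. The reporter and the fourfold paclitaxel shift make a failed inhibitor unlikely, and four experiments across the full response range should reveal any substantial difference in early sensitivity.

What concerns me is the material left in a well at 72 hours. Sulforhodamine B stains protein in everything still attached. Carboplatin damages DNA, and cells can take several days or divisions to die from it. At intermediate doses, I would expect the signal to include dying cells, enlarged cells that will never divide again, and cells that will repair the damage and resume growth. The lines could leave equal amounts of protein while differing severalfold in that last group, which is the one that repopulates a tumor.

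Complete kill at the top dose argues against a large, outright resistant subpopulation. However, three days at that concentration probably far exceeds the exposure in a mouse, which clears most free carboplatin within hours. A few dozen viable cells from the original 3,000 could also be lost in the assay background.

Weekly dosing gives four brief exposures, each followed by time to recover. If one line retained twice as many dividing cells after each dose, the difference could in principle reach sixteenfold. The paclitaxel result makes me take this seriously. It could reflect altered tubulin or drug efflux, which should largely spare carboplatin, but it could also reflect better recovery from arrest, which might affect both drugs.

I therefore regard carboplatin as a reasonable candidate, but I have little confidence that the tumors will respond equally on this evidence alone. The main risk is that the inhibited tumors regrow more between doses. Before ordering mice, I would give both lines a short carboplatin pulse at exposures achievable in the animals, wash it out, and count colonies after about two weeks, correcting for each line's untreated plating efficiency. If those curves also overlap, I would proceed with moderate confidence in similar control. If the inhibited line forms more colonies, I would expect poorer control and reconsider the drug.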